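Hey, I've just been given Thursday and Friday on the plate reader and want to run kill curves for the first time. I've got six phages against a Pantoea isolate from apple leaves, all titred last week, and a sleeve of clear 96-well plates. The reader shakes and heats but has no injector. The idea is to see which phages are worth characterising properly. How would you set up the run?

I'd run all six phages at three MOIs on Thursday, then repeat on Friday from an independent culture. MOIs of 1, 0.01 and 0.0001 in triplicate take 54 wells, leaving six inner wells for uninfected cells. Fill the perimeter with sterile medium to provide blanks and limit evaporation.

Start an overnight on Wednesday, and another on Thursday. Subculture 1:100 in LB or your usual broth, with 1 to 2 mM each of calcium and magnesium, grow to early log phase and adjust to a cuvette OD600 of 0.1. Assume roughly 10^8 CFU/mL, but plate dilutions to get the real MOI. Since there's no injector, put 20 µL of phage in the wells first (buffer for controls), then add 180 µL of cells by multichannel and start immediately. An MOI of 1 needs about 10^9 PFU/mL, so start lower for all six if any stock falls short.

Read OD600 every ten minutes for 20 hours at 28°C with shaking. Condensation ruins curves, so prewarm the lid and set the top heater slightly warmer if you can.

Rank the phages by area under the curve relative to uninfected cells, favouring those that work at low MOI and delay regrowth longest. If Thursday gives clear winners, add pairwise mixtures on Friday in place of the weakest, and streak any regrown wells to save resistant mutants. A phage can also look weak because the host displays little of its receptor in that broth. This may not apply to your Pantoea, but before dropping a poor killer for good, check it against an uninfected control using cells grown and infected in minimal medium.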